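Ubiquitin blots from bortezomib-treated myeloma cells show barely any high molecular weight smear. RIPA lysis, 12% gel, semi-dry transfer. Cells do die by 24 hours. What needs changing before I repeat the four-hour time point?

Change the gel and transfer first. Large ubiquitin conjugates barely enter a 12% gel and transfer poorly by semi-dry, so you could easily be losing a good smear. Use a 4 to 12% gradient or an 8% gel, keep the stacking region, and wet transfer to PVDF overnight at about 30 V in the cold, with 10% methanol and 0.02% SDS.

I'd fix the lysis in the same repeat. Deubiquitinases can remain active in RIPA, ordinary protease cocktails don't reliably stop them, and aggregated conjugates get discarded with the pellet. Wash the cells quickly in cold PBS, lyse in hot 1 to 2% SDS with 50 mM Tris pH 7.5, heat for 5 to 10 minutes at 95 °C and sonicate. Measure protein by BCA before adding reductant and load about 20 µg. If you need RIPA, add 10 to 20 mM fresh N-ethylmaleimide and 5 mM EDTA, and run the solubilized pellet too.

Four hours is normally long enough, and death at 24 hours suggests the drug is active, although it doesn't prove strong early inhibition. Run vehicle, your usual dose and a positive control of 100 nM bortezomib or 10 µM MG132. Probe with an antibody that detects conjugates, such as P4D1 or FK2, or a K48-specific one.

If you have lysate left, run it with the new gel and transfer before treating more cells. A restored smear confirms the blot was at fault, while a smear only in the new SDS lysates implicates extraction. Coomassie staining the gel after transfer will show whether large proteins stayed behind.

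If only the positive control accumulates conjugates, raise your dose or try eight hours, and confirm inhibition with an LLVY assay on a separate native lysate. If even that control is blank despite good transfer, replace the antibody.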